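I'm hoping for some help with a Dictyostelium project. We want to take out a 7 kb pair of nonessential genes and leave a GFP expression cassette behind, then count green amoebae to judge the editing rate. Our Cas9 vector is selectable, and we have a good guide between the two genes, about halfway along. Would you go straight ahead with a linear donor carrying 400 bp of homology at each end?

I'd test it against an 800 bp version first, because your homology will begin 3.5 kb from the cut on either side.

In Plasmodium knowlesi, the proportion of selected cells carrying the edit tapers slowly with that spacing, and added homology makes up much of the deficit. At 5 kb, 800 bp arms give about half edited, while 400 bp arms, perfectly good beside the cut, give low and patchy returns. This isn't established for Dictyostelium, and editing in other organisms can fall steeply with distance.

Make the two linear GFP donors with your intended deletion endpoints. Deliver each with the same good guide into amoebae from one batch, and select for the Cas9 vector. Count the green fraction only when the cultures have grown back, as donor that never integrates can fluoresce at first. Don't rank the donors by junction bands from bulk DNA, which do not measure that fraction.

Where the count makes screening practical, plate the higher-scoring population for clones, and retain those with the cassette correctly inserted and both genes gone.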